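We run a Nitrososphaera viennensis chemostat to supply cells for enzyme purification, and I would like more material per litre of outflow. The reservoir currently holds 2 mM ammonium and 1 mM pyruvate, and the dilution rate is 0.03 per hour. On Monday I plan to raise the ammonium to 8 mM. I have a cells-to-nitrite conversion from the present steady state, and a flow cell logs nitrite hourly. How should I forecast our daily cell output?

Raise the reservoir pyruvate to at least 4 mM when you raise the ammonium, keeping one mole for every two. Pyruvate is destroyed as it neutralizes the cells' peroxide, so demand follows the ammonia oxidized. At 1 mM, growth could fall behind while your nitrite log still looked healthy, inflating the forecast. This ratio rests on limited evidence, so verify it with cell counts.

Then proceed as follows.

1. Slow the pump and monitor residual ammonium. Rich feeds can remain substantially unused even at 0.01 per hour.
2. Measure a new conversion at each steady state, because yield changes with dilution rate.
3. Count the outflow regularly and screen it for bacteria. If nitrite increases without more cells, restore the pyruvate ratio with fresh feed and recount.
4. Forecast daily output as counted cells/mL × working volume in mL × hourly dilution rate × 24 × fraction recovered.

At shutdown, drain and rinse the vessel, then add sterile medium. If nitrite appears promptly, wall biofilm has been contributing to your readings.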